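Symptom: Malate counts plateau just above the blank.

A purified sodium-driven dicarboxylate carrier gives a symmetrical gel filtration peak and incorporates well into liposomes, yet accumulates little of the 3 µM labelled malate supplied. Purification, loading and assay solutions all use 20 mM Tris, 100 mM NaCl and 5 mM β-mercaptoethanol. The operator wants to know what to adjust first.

Uptake counts reflect the surrounding solution as well as the protein. Millimolar additives with several carboxylates, such as TCEP, can silence a dicarboxylate carrier. Here the reductant is β-mercaptoethanol, and no buffer ingredient has a carboxylate, so keep the reductant and check the driving force as usual.

Sodium is equal across the membrane, leaving no gradient to power accumulation. Reload the vesicles with 100 mM KCl in place of NaCl, dilute into sodium buffer, and repeat the time course beside protein-free vesicles. If counts stay low, test for leakage.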